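Does disabling one function leave the others intact? In some enzymes that attach isoleucine to transfer RNA, a mutation made to stop proofreading also slows attachment at a distant site, for unknown reasons. The slowing is easily misread as lost proofreading. Any targeted change can do unadvertised damage that gets charged to its target.

**Worked case**

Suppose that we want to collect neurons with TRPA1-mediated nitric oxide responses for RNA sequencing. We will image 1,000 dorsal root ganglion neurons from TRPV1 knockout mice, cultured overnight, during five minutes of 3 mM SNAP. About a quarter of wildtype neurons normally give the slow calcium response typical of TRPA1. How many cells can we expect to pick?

Answering 250 assumes that the untargeted function survives, yet losing one part can weaken another. TRPV1 corresponds to proofreading and TRPA1 to attachment, although no common mechanism is implied.

The size of the loss cannot be deduced by analogy. Deleting TRPV1 can reduce slow SNAP responses to background, possibly because its activity sustains TRPA1. We might find only ten cells, none necessarily responding through TRPA1, even though strong mustard oil still activates that channel.

Evidence is limited and laboratories disagree, and lidocaine and hemin show no such collapse. Therefore pilot SNAP, measuring amplitudes and counts in knockouts and in wildtype cells with and without 1 µM BCTC, a TRPV1 blocker added three minutes beforehand. Test whether sensitisation (100 µM forskolin plus 50 µM m-3M3FBS, ten minutes) revives knockout responses. If blockade spares what deletion removes, collect from blocked wildtype cultures.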